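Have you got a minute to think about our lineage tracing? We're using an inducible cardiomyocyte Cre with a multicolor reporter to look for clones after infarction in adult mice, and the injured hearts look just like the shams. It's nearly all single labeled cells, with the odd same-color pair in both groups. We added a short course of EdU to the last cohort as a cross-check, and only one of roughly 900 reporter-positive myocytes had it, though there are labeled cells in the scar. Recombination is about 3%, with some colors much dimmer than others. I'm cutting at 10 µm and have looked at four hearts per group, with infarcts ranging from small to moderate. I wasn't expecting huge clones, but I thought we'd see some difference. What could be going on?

Most likely you're seeing the real biology. Adult mouse myocytes very rarely divide after infarction, and much of their DNA synthesis ends in polyploidy or binucleation. One EdU-positive cell in 900 is about 0.1%, in the expected range for a short course, and the labeled scar shows that delivery and detection worked, assuming you mean EdU there. Reporter-positive scar cells would need a troponin stain to check that they're surviving myocytes.

Do check your EdU and harvest days. After permanent ligation, myocyte DNA synthesis can peak around days 12 to 15, so a first-week course could label the scar yet miss most cycling myocytes, and a harvest by two weeks could precede any divisions. That timing may differ in your strain, so label broadly next time.

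The design would also miss a small real increase. At 3% recombination, some neighbors will share a color by chance, especially if dim colors go undetected, and those pairs can easily outnumber true divisions. Your shams are measuring that background. Sections of 10 µm also miss sisters outside the plane, and small infarcts provide little border zone, so pooling across the ventricle dilutes any effect.

Before using more mice, compare same-color and different-color touching pairs in your existing images. By chance, the same-color share should be roughly the sum of the squared color frequencies. Do this separately for shams, remote muscle and the first 500 µm from scar, using only colors you can call reliably. An excess confined to the border would be worth pursuing. Include WGA so that one binucleated cell isn't scored as two.

If you have tissue left, cut 100 to 200 µm slices, clear them with an aqueous method that preserves fluorescence, and take confocal stacks. For another cohort, lower tamoxifen to label under 1%, allow two weeks of washout, select comparable infarcts by echo, give EdU by minipump for three weeks and harvest at four. Then require both cells of a same-color pair to carry EdU. You'll need many thousands of labeled cells, so first check that you can detect clones in hearts labeled around birth.

If the real question is whether rare divisions finish, MADM is more direct because it can mark daughters in different colors, though events are scarce. Otherwise, I'd report no detectable clonal expansion by your harvest day.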